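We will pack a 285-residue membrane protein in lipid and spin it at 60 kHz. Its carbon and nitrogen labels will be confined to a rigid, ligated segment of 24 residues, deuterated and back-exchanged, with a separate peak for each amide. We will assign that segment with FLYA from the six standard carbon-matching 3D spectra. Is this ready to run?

The draft pools observations from different experiments under one address, which becomes unreliable when addresses are shared. In a uniformly labelled protein this long, coincident amides and numerous similar carbons probably account for automation sometimes placing only a quarter of the residues.

Here the unlabelled portion is effectively invisible. Each observed amide has its own peak, so its carbons are grouped unambiguously, and there are only 24 positions to fill. The protocol can proceed as written.

1. Record (H)CANH, followed by the other five spectra.
2. Run FLYA ten times on the segment, accepting shifts that agree in at least eight runs.
3. Confirm each stretch against the spectra.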